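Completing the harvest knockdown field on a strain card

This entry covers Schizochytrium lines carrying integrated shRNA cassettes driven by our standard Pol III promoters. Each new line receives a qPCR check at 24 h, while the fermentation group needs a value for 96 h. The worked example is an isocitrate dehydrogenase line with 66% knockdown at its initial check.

1. Look up whether the line carries an RNA-dependent RNA polymerase (RdRP). Our base organism lacks this silencing amplifier, which may explain why repression tails off within a run despite stable native promoter output.

2. Do not copy the initial result across, as it will usually be too high. Preferably, sample three independent transformants and the parent at 24, 60 and 96 h. Use K = 1 − R_shRNA/R_parent with age-matched, normalised mRNA levels.

3. Lacking late samples, subtract 20 points, or divide by 1.2 (safer for weak knockdown). The example becomes 46–55%. Both rules reflect the roughly 20% that an added RdRP gives back at 96 h.

4. Write "estimated" and include losses of 5–35 points, here 31–61% knockdown, because the correction is indirect and even this range is a judgement. Obtain a harvest measurement whenever that spread affects a decision.

5. Skip steps 3 and 4 for RdRP-carrying lines, other species and CRISPR interference. The deduction is not established for them, so use their own time courses.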